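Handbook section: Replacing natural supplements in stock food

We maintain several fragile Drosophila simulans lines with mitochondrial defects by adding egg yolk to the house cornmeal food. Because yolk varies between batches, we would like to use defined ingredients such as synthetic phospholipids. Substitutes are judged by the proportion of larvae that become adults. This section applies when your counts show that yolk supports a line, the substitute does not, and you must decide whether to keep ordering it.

Do not reject or reformulate the substitute until you have checked the food beneath it.

1. List every additive in the food and collection plates. Look especially for Tegosept, also called nipagin or methylparaben, because it can harm mitochondria. If nothing listed plausibly aggravates the defect, go to step 7.

2. Cook matched batches with and without the preservative, and divide each into plain, substitute and yolk portions. Hold dose and mixing method constant. This is the essential step, because preservative and substitute together may impose enough stress to erase a benefit. Such an interaction does not cancel out when all vials share a recipe, and success with yolk cannot exclude it.

3. Put both the fragile line and a healthy line on all six foods. A slight decline in healthy survival warns that the substitute carries a cost of its own.

4. Seed at least five independent vials per condition with 25 first-instar larvae each, and add vials if results scatter. Use fresh food and note mold or bacteria, because changed microbial growth can also alter survival.

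5. Compute each batch's gain as supplemented survival minus plain survival. Subtract the gain with preservative from the gain without it to estimate masking. Base the confidence interval on vials, since larvae sharing a vial are not independent.

6. Judge the substitute against plain preservative-free food, which separates rescue from relief of toxicity. If it wins, record that it works on that recipe, and compare it with yolk before calling it a full replacement. If all foods improve equally, the preservative is harmful but the failure remains unexplained.

7. If the substitute still fails, check purity, dose, uptake and combinations, since any of these can limit rescue.

This precaution rests on survival in a single fly mutant, with the mechanism unconfirmed. Verify it for each line before changing stock food.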